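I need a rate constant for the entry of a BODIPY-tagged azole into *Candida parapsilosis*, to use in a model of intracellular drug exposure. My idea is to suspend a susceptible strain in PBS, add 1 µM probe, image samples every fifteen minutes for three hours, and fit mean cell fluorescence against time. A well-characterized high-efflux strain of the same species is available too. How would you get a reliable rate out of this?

Choose the loading medium before fitting anything, because a flat curve could reflect the buffer more than the drug. A coumarin-tagged azole at 1 µM fails to label susceptible *C. albicans* in PBS, glucose or no glucose, yet labels it in YPAD. That probe also labels *C. parapsilosis* in YPAD, but your BODIPY compound might behave differently.

Distribute growing cultures of both strains into PBS, PBS plus 2% glucose, and YPAD. Add 1 µM probe and image after two hours at constant settings, with unstained cells for background. Select the medium that labels the susceptible strain and sets it apart from the high-efflux one. YPAD gets priority if several work.

Collect your time course in that medium, using PBS for washing and mounting, and accept a run only if the susceptible strain labels. Inspect late points separately, since the more potent coumarin enantiomer shows a steep rise after roughly 150 minutes and yours could too. Fit the early, linear part of the background-subtracted curve, and report its slope as net accumulation in that medium.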